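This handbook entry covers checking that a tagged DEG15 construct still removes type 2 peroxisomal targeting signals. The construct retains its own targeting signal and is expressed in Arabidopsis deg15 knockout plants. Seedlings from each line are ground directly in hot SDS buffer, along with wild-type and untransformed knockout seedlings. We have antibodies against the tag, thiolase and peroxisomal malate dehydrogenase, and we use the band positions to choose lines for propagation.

A mature malate dehydrogenase band is only informative when its formation requires native DEG15 function. In a tube of precursor and purified enzyme, it does not, because general proteases also cut that susceptible junction. Here the cut happens in living seedlings, where it depends on DEG15, so read the blot in the ordinary way.

1. Load equal amounts of wild-type, knockout and transformed extracts. The first two mark the mature and precursor positions.
2. Probe for malate dehydrogenase and thiolase. Functional DEG15 restores the processing of both, and both count as evidence.
3. Score a line as complemented when its bands move from the knockout pattern to the wild-type pattern, since that shift reflects the introduced enzyme.
4. Probe any negative line for the tag. A protein that fails to accumulate cannot be called inactive, and detecting its transcript does not settle the matter.
5. Propagate the complemented lines. They need no extra assay with purified enzyme, because the construct has already worked in its normal compartment.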